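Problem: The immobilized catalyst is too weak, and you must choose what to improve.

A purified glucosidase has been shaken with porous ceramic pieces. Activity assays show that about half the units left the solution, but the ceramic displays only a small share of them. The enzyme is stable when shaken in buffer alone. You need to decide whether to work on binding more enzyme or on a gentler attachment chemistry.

The stability control contained no ceramic. Shaking with a carrier can inactivate dissolved enzyme, making poor binding look like damaging attachment.

Before choosing, measure protein offered and protein recovered in supernatant plus rinses. Blank with ceramic-shaken buffer and exclude precipitation. Take the difference as bound, then calculate yield = bound/offered and effectiveness = ceramic activity/(bound × initial specific activity).

Low yield calls for better binding, while low effectiveness justifies examining attachment. If the unbound enzyme's specific activity fell, also try slower shaking, judging success by activity per gram of ceramic.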